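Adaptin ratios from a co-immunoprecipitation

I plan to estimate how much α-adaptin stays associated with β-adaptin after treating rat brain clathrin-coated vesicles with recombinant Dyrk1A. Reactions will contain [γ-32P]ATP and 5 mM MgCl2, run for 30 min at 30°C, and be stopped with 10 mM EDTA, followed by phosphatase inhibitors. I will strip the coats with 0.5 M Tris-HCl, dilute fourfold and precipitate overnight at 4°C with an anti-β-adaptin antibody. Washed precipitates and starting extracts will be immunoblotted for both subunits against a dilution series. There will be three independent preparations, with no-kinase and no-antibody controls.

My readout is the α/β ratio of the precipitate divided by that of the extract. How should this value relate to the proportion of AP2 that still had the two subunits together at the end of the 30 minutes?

I start with what the blots measure. If the antibody captures free and paired β equally, the precipitate's α/β ratio is paired α divided by total β. The extract's ratio is total α divided by total β. Dividing one by the other leaves the fraction of α that is paired, with capture efficiency and blot sensitivities cancelling. If Dyrk1A separated nothing, I would see a value near one with or without kinase.

Could the EDTA split AP2 and imitate phosphorylation? That would require Mg2+ to hold the subunits together, but the core is held by extensive protein contacts, and AP2 is routinely handled intact in chelators and extracted with 0.5 M Tris. The no-kinase sample also receives EDTA, so I can dismiss this.

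I also wonder about β1-adaptin from AP1, which many β antibodies recognise. It lowers both ratios by the same factor and cancels, provided the precipitation and the blot see the same β population. A strong preference for one isoform would shift the baseline, which I would notice as a no-kinase value away from one.

Finally, could the overnight wait hide a split? EDTA stops the kinase and the inhibitors preserve the phosphates, so whatever drove separation should persist, and efficient reassembly in cold, dilute extract seems unlikely. Aggregation as the Tris is diluted could carry down unpaired α, but substantial aggregation should show in the no-antibody control.

I therefore expect the value to track the proportion of AP2 still paired at 30 minutes roughly one for one: about 1 if all remains together, about 0.5 if half has separated, and near background if all has. I would subtract the no-antibody signal and express it relative to the no-kinase value. An intact AP2 that merely left the vesicle would still count as paired.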